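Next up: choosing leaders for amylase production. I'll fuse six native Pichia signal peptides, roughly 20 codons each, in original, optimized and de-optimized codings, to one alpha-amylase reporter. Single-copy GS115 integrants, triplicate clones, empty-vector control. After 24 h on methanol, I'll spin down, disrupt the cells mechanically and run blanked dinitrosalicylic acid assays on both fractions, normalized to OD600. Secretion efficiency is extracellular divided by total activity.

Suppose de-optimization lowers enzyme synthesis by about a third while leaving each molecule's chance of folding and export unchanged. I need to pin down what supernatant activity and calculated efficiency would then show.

Dinitrosalicylic acid responds to reducing sugars, whatever their source. With no reporter present, disrupted Pichia could still give colour from cellular sugars or host glucan-degrading enzymes. Left uncorrected, that fixed background would inflate the intracellular share as expression fell, mimicking poorer secretion. Here, the blanks and the empty-vector fractions measure those contributions, so little should remain after subtraction.

Incomplete disruption, or retained enzyme that is inactive, would undercount the intracellular pool and overstate absolute efficiency. However, with folding and export probabilities unchanged, the same proportion is missed for both codings, so no difference is created. Relief of a saturated secretory pathway is likewise excluded by the premise.

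Both pools therefore shrink together. For illustration, 60 units outside and 30 inside become 40 and 20, and efficiency is 67% in each case.

With assays in their linear range, supernatant activity per OD600 should fall by about a third, while calculated secretion efficiency stays essentially unchanged. Leaders for production should be ranked on supernatant activity, with efficiency used to describe how the active enzyme is distributed.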